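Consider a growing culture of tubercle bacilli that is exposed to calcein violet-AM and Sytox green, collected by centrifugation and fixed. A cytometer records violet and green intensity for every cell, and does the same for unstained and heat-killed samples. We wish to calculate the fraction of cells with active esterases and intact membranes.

Most people would first place quadrants on unstained cells and attribute any shortfall to loading or fixation. To see the difficulty, write out the green signal.

An unstained cell gives autofluorescence, A. A stained intact cell gives A + B, where B is background dye signal. A damaged cell gives A + B + D, where D comes from dye reaching its DNA.

A boundary just above A therefore excludes some fraction q of intact cells. If their true share is L and a fraction r is detectably calcein-positive after fixation, then

observed calcein-only fraction = L × r × (1 − q).

Because calcein loads well and survives formaldehyde, r is close to one. The avoidable error is q. Bring it near zero by enclosing the complete dual-stained live cluster, retaining the unstained threshold for calcein and locating dead cells with the stained heat-killed sample.

The reading then approaches L, about 90–95% in exponential growth, with 0–5% Sytox-only. Ageing lowers it by creating double-positives. These values are established only for H37Rv, so elsewhere confirm that known live/killed mixtures return their proportions.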